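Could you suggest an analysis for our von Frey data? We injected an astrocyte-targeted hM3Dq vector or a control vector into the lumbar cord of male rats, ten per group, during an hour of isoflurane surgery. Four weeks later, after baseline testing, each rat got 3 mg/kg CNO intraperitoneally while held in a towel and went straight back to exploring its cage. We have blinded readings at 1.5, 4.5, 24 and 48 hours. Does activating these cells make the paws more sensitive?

Start by subtracting each rat's baseline from its later thresholds, then calculate the mean hM3Dq change minus the mean control-vector change at each time. A negative difference indicates mechanical hypersensitivity, with injection stress and off-target CNO effects accounted for by the controls.

Anesthesia threatens this experiment when it covers the first minutes after CNO. Touch and movement during that window appear to steer nociceptive synapses toward strengthening, and without them hypersensitivity may never appear. Your isoflurane was four weeks earlier, and your rats were walking around as the drug took effect. The ordinary analysis therefore applies, and you need no additional dosing group.

1. Confirm dorsal horn receptor expression, making any exclusions blind to behavior.
2. Fit a mixed model to the changes, with vector, time and their interaction as fixed effects and rat as a random effect.
3. Report the four group differences with confidence intervals, adjusting for multiple comparisons.

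I would expect lower thresholds early and recovery by about two days. If the groups match, report that, with the effect sizes your intervals exclude.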